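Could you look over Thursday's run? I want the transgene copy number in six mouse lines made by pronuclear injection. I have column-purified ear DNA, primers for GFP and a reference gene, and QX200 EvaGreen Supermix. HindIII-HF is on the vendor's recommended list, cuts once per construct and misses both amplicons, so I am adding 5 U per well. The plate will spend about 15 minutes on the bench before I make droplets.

Give the plate 15 minutes at 37 °C before making droplets. Although recommended, HindIII-HF may barely cut in this supermix at room temperature, and transgenes still joined together count as one molecule. Evidence for this is limited, so test it on Wednesday. Assemble two 22 µL reactions with 1× supermix, 5.5 U of enzyme and 140 ng of DNA. Incubate one at each temperature for 15 minutes, then run a gel alongside uncut DNA and a digest in the enzyme's own buffer. Use the condition matching that digest's smear, and confirm one line's count with predigested DNA.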